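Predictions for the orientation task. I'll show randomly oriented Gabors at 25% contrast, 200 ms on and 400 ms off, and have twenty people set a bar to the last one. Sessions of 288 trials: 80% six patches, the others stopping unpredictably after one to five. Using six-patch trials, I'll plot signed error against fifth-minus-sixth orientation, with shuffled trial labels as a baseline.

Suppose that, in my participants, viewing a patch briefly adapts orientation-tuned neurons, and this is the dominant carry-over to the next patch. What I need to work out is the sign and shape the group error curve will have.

Orientation is read from the balance of activity across tuned neurons. The fifth patch temporarily reduces the responsiveness of those preferring its orientation. When the sixth is tilted slightly away, the side of its population response nearer the fifth is weakened, so the decoded orientation shifts away from the fifth.

Could people ignore the fifth patch and lose this effect? With stops spread evenly, only about 5% of sequences reaching it will end there, so they may well attend less to it. However, adaptation is largely driven by the stimulus and needs no intention to remember. The fifth patch is clearly visible, appears where they are already looking, and comes just before the expected target. Less attention might trim the amplitude, but it should neither reverse the sign nor reshape the curve.

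I'll define error as reported minus true orientation, using the same angular convention as fifth minus sixth and wrapping both to ±90°. A fifth patch clockwise of the sixth then produces an anticlockwise error. Identical orientations give no bias because adaptation is symmetric about the target, and the same holds at 90°.

There will be about 230 six-patch trials per person, or 4,600 overall, enough to fit a smooth group curve. The first four orientations are independent of the fifth, so their effects will average out. Shuffling breaks the link between orientation difference and error, and should give a flat baseline near zero.

The prediction is a repulsive, antisymmetric curve shaped like an inverted derivative of a Gaussian. Errors will be positive at negative differences and negative at positive differences, crossing zero with a negative slope. As rough estimates, the extremes should fall around ±15° to 30° and reach a degree or two, with the curve returning towards zero by ±90°.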